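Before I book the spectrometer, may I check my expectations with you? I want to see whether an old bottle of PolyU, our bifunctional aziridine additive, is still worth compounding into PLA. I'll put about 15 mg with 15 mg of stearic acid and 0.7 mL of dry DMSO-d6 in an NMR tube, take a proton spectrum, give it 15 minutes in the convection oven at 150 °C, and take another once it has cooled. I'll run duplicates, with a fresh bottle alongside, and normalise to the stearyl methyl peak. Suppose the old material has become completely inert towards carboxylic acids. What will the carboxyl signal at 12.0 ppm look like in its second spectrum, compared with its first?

The peak at 12.0 ppm reports an exchangeable proton, so I need to ask whether it could fade without the additive consuming any acid. I have about 53 µmol of stearic acid, or 75 mM, and the methyl signal counts stearyl chains whether they are free or esterified. That normalisation also handles modest changes in how much acid is dissolved.

Water is my first concern, because exchange can broaden the carboxyl peak or merge it with the water signal. Dry DMSO at roughly 100 ppm water contributes only about 4 µmol, however, and DMSO slows exchange by hydrogen bonding strongly to the acid. Moisture from the old powder would already be present in the first spectrum. A well-capped tube should gain little more, so I would expect a small change in width at most. Basic degradation products could also broaden the peak, but they too would show up before heating, and appreciable salt formation would contradict the assumed inertness.

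Could the hot solvent remove the signal? DMSO can react with carboxylic acids on prolonged strong heating, and it holds a large reservoir of deuterium. But that deuterium is carbon-bound and exchanges poorly without strong base, and 15 minutes in a 150 °C oven, including warm-up, is mild for the unactivated reaction. I wouldn't expect either route to remove a substantial fraction. A heated acid-only tube would check both cheaply.

I therefore expect the old material's second spectrum to show essentially the same carboxyl signal as its first, near 12.0 ppm and integrating to about one proton against three for the methyl, within the precision of a broad peak. I would compare areas at the same probe temperature, with the samples fully dissolved. The fresh bottle should show a clear decrease, accompanied by new ester OCH2 signals around 4.0–4.2 ppm, which should not grow in the inert sample.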